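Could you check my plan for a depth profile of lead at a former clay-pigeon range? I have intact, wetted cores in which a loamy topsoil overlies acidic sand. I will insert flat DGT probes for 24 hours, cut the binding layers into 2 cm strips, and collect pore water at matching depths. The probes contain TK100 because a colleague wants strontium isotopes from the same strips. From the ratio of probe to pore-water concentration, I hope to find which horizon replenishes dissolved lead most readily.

Add Chelex probes and build your lead profile from those. Your ratio describes native resupply only if the probe does nothing except remove metal. TK100 gives up protons as it binds cations, and the added acid can free sorbed Pb. Expect values roughly three to ten times those from Chelex. Your sand probably buffers acid less well than your loam, so it could appear to be the best supplier simply because the probe disturbs it most.

1. Insert both probe types at the same moisture and temperature, for the same time, far enough apart that they sample separate soil. Slice them at matching depths.
2. Elute each strip and calculate its bound mass, M = ce(Vlayer + Veluate)/fe. Here ce is the eluate concentration, the volumes are those of the binding layer and eluate, and fe is the recovery for that resin and eluate fraction.
3. Calculate cDGT = MΔg/(DAt), where Δg is the diffusion layer thickness, D the diffusion coefficient, A the strip's exposed area and t the deployment time.
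4. Divide cDGT by pore-water Pb at that depth to obtain R. A Chelex value around 0.2 means limited resupply.
5. Compare the resins at each depth, and follow Chelex wherever TK100 is clearly higher. Once measurement errors are excluded, R above 1 signals mobilization, although smaller values can also be inflated.
6. If a Chelex strip is lost, report its TK100 partner as an upper bound. Do not borrow a correction factor from another horizon, because the excess depends on the soil.
7. Compare pH at the probe faces with bulk pH, and measure each horizon's acid buffering. Acidification is the likely explanation, but it has not been confirmed at the soil interface.

Keep the TK100 probes for your colleague, since Chelex retains Sr poorly against competing cations.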